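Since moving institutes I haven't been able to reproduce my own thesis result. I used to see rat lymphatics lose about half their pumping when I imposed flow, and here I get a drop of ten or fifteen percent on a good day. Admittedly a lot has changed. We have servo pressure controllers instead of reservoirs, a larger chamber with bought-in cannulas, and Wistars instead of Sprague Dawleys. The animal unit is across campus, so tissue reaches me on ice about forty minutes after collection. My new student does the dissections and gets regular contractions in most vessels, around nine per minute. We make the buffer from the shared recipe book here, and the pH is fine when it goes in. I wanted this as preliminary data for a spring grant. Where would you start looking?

I would start with the cannulas and the segment length. The endothelium responds to shear, and most of your imposed pressure gradient is lost across the pipette tips. Resistance rises with roughly the inverse fourth power of radius, so tips just 20 percent narrower can pass less than half the flow at your thesis settings. Mismatched tips also shift the pressure inside the vessel, and a rise will speed pumping and hide the inhibition.

Measure flow through each cannula at a known pressure, by weighing the outflow or timing a meniscus along narrow tubing, and compare with your old pipettes if you can get them. Fit a matched pair as wide as the vessels allow. Check the servos against a water column too, and raise the inlet and lower the outlet equally. If they hunt or pulse, try two reservoirs.

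Count the valves, since your student may be cutting longer pieces for the larger chamber. If these are mesenteric vessels, healthy segments with three or four valves can barely respond at gradients up to 4 cmH₂O, probably from insufficient shear. This may vary between rigs, so try a two-valve segment.

Next I would suspect the endothelium. Nine contractions a minute shows that the muscle is healthy, but a vessel can pump well after stretching or an air bubble has damaged its lining. Try about 1 µM acetylcholine. Clear slowing points back towards inadequate shear, whereas a poor response with normal relaxation to sodium nitroprusside points to endothelial injury. In that case, have you and your student each mount a vessel from the same rat. If both fail, compare fresh tissue with transported tissue. Forty minutes in cold buffer is usually tolerated, provided the tissue never touches the ice.

Then check conditions at the vessel itself, since a larger chamber can run cool and bicarbonate buffer drifts alkaline without gassing. Confirm 37 °C and pH 7.4 mid-experiment, and compare the recipe with your thesis, especially the albumin and any L-arginine. Adding 1 mM of this nitric oxide precursor to the perfusate can bring out inhibition in long mesenteric segments. Report that response as enhanced, and use unsupplemented vessels for L-NAME, since the two compete.

I would leave strain until last, and order a few age-matched Sprague Dawleys only if those checks pass. For the grant, the quickest route is probably one week of your own dissections with short segments, reservoirs, thesis buffer and old-style pipettes, then reintroducing the new components one at a time.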